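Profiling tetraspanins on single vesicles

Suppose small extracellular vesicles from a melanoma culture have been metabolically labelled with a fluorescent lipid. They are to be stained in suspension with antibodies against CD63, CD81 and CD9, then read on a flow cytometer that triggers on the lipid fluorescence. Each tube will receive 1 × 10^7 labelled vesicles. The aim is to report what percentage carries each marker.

A quick stain in 25 µL can miss most of the detectable CD63-positive vesicles. For at least one antibody and melanoma line, 10 µg/mL anti-CD63 gives about a quarter of the percentage in 25 µL that it gives in 100 µL. Titration conceals the loss, because going to 20 µg/mL in the small volume brings no significant gain. CD81 and CD9 are spared, so they give no warning either.

Stain 1 × 10^7 labelled vesicles, counted by flow cytometry, in 100 µL with 10 µg/mL anti-CD63 (1,000 ng). Incubate for 45 minutes at room temperature before any fixation. This detects more positives, although it may not label them all. A second aliquot can take 5 µg/mL anti-CD81 and 2.5 µg/mL anti-CD9 in 25 µL.

Before scaling down any new antibody or vesicle source, split one preparation between 25 and 100 µL, ideally in triplicate. Match vesicle number, antibody concentration, isotype controls, washing and acquisition dilution. Adopt 25 µL if the percentages agree, and keep 100 µL if it reads higher.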